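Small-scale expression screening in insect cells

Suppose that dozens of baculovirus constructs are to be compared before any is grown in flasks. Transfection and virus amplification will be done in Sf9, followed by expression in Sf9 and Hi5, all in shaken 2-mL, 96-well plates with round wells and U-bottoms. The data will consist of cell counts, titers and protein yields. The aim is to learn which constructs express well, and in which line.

A well's yield is the product of several days of culture, during which its cells must remain suspended and supplied with oxygen. On a 3-mm orbit, Hi5 cells and Sf9 cells enlarged by infection can sediment below 1,200 rpm. Shaking gently to avoid shear therefore invites weak Hi5 growth and Sf9 results that fail to repeat, probably because of this sedimentation. Uninfected Sf9 are smaller, and their good growth is no assurance that a speed will serve after infection.

Confirm the orbit diameter and set 1,200 rpm. Use 1.0 mL for amplification and 0.5 mL for expression. A breathable seal, 27 °C and about 70% relative humidity are suitable for incubations of up to four days.

Any slower setting should first be run alongside 1,200 rpm for 48-72 hours, with Hi5 and infected Sf9 each dispensed from a single mix. Count cells in the upper liquid as soon as the shaker stops, and repeat after resuspension. An increase reveals sedimentation. Adopt the slower setting only if both cultures remain suspended with no loss of growth, viability, titer or yield. Otherwise, run every stage at 1,200 rpm.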